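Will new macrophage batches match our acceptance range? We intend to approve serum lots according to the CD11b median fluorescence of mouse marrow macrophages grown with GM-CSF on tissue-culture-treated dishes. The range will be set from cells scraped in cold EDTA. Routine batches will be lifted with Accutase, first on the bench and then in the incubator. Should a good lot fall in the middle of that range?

Do not count on it. Accutase for 5 minutes at room temperature plus 10 at 37°C shifts CD11b somewhat from its EDTA value, so you could reject good serum because of the harvest. Digest for 10 minutes wholly at room temperature and gently scrape off the remainder, which gives CD11b comparable to EDTA. Check every marker used for acceptance against a parallel dish scraped after 15 minutes in EDTA on ice, since F4/80 still differs moderately. Then set the range and judge all lots with the room-temperature harvest.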